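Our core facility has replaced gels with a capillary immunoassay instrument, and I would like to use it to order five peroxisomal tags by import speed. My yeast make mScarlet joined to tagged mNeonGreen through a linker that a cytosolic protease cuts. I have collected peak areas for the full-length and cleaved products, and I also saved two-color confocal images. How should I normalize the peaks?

No normalization will recover where cutting happened. The protease probably accompanies folded cargo into peroxisomes and cuts there too, although this is unproven. Full-length peaks can therefore obscure even tenfold differences.

Use the images, because imported mScarlet stays inside even when cleaved. Mask peroxisomes with mNeonGreen, subtract background, and take B as mean mScarlet inside over mean cytosolic mScarlet. Rank tags at equal protease expression by f = Bv/(Bv + 1 − v), with peroxisomal volume fraction v near 0.0085. Peaks implying much less import than f would suggest cutting after entry.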